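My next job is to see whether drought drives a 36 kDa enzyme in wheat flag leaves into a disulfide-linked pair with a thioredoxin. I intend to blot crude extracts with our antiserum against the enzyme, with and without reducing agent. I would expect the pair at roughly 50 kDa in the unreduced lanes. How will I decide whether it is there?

Crude leaf extracts put a huge amount of Rubisco large subunit (RbcL) at that position. On Arabidopsis blots probed for Rubisco activase, the signal there strengthens without reductant, probably from nonspecific antibody binding. My wheat blots might do likewise, so fading alone cannot convince me. I'll check paired reduced and unreduced aliquots against a total-protein stain, treating any band on RbcL as background for now. I'll accept a linked pair only if the band is missing from unreduced knockout extract at equal RbcL loading and independent evidence puts my enzyme in it.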